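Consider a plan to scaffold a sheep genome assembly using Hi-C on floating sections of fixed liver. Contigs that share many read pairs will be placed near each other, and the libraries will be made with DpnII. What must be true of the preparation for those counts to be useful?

Links require ligation, and ligation requires cut ends, so useful counts depend on DpnII cutting. In fixed mouse liver sections, MboI cuts poorly above approximately 10 µm while micrococcal nuclease still works. One enzyme therefore cannot vouch for another, and sheep with DpnII needs its own check. Starting with 1% paraformaldehyde for 4 h at 17°C, take matched amounts of one block's 10, 20 and 50 µm sections through SDS and DpnII. Compare de-crosslinked digests with undigested DNA by gel. Choose 8–10 µm unless thicker sections digest equally well and ligate.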